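Six degrees can hide an adaptation. Fat cells kept at 31°C show greater maximal respiration than controls when both are assayed at 31°C, but at 37°C the gap can close. What limits the warmed cells is unknown. The general point is that identical test conditions need not show each candidate at its best.

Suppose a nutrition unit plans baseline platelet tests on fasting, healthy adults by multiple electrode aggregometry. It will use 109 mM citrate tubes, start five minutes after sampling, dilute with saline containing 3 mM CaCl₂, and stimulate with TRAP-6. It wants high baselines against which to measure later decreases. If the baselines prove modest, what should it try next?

Look for a setting that never varies, since an advantage found at one value can disappear at another. The cases match in pattern, with no known common mechanism.

| Part | Fat cells | Blood |
|---|---|---|
| Candidates | Adapted and control cells | Calcium and plain diluents |
| Setting | Assay temperature | Delay after sampling |
| Tempting error | No capacity was gained | These platelets respond weakly |

The match has a limit. With fat cells, you change the setting to reveal a hidden difference. The unit only needs a strong signal, so it can change either the setting or the candidate.

The fact to learn is that calcium's benefit in citrated blood depends on resting. At five minutes, expect its TRAP response to be about 30% below the half-hour level. Plain saline has already reached its full response and seems to give more, though the evidence is limited.

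The unit should try calcium-free 154 mM NaCl, checking it against the calcium diluent in several split samples at five and 30 minutes. It should then keep one diluent and one delay for every visit.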